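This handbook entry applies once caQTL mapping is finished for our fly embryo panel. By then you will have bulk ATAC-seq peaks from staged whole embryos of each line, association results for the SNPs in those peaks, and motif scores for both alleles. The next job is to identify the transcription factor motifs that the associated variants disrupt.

1. Define each cell type's open regions from a stage-matched single-cell ATAC atlas. Any strain works, because it supplies only regions.
2. Analyze each set separately, because pooling buries lineage-specific factors under unrelated variants.
3. Draw **both caQTLs and tested, non-associated controls** from that set. Otherwise, its normal motif content mimics enrichment.
4. Compare disruption counts by Fisher's exact test, correcting across motifs and sets to limit false positives.
5. Also run a pooled test. It catches broad factors and shows whether splitting helped, which is not yet widely established.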